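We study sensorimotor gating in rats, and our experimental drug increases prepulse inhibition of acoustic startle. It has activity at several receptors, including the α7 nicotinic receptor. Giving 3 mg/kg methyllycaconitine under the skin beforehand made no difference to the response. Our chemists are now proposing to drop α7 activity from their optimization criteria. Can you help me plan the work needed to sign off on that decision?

Ask the chemists to wait until you know how many brain receptors you blocked. Methyllycaconitine largely stays out of the brain. In mice, even 10 mg/kg may occupy less than a fifth of α7 sites, which would barely shift an agonist's dose-response curve. Your result therefore leaves the question open.

The evidence is sparse, and some groups do obtain blockade, so measure this in your own rats. Compare your existing regimen with several doses of NS-6740, which can fill almost all brain α7 sites in mice. Use about four rats per dose, plus vehicle controls, and collect forebrain at the usual testing time. Run a brief, cold α7 radioligand assay and subtract nonspecific binding. The percentage drop from vehicle binding is the occupancy.

Take a nearly saturating regimen into the startle test against your lowest reliably active drug dose. Check the blocker against your drug's α7 currents and other targets, and confirm that it stops a reference agonist while leaving baseline gating and startle alone. If the drug still works, you have evidence that α7 channel activation is dispensable.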